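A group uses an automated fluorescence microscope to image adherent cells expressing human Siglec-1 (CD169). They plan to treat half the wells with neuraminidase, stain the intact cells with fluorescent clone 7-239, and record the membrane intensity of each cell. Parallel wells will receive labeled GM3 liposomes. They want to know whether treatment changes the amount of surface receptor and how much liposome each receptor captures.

The wells will differ in sialylation, and the only receptor probe is 7-239, a clone sensitive to that difference.

**1. Would brighter membranes mean more receptor?**

Not necessarily. Siglec-1 binds sialic acids on its own cell, which is called cis masking. Although each bond is weak, these densely tethered ligands can plausibly compete with even a nanomolar antibody or obstruct its epitope. Expect their removal to raise 7-239 staining at constant receptor number, whichever instrument collects the light. Clone 7D2 also blocks ligand binding, yet changes little and better reflects abundance.

**2. How should the plate be set up?**

Prepare buffer-only and enzyme wells, starting with 0.4 U/ml Clostridium perfringens neuraminidase for one hour at 37 °C. Confirm that MAL-II lectin staining falls. Stain both conditions with 7D2 and with 7-239, giving every probe its own wells because probes can hinder or enhance one another. Titrate in both conditions, remembering that a plateau does not prove complete labeling. Include background controls and liposome wells with Siglec-1 blocked.

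**3. How should the images be interpreted?**

Subtract background from each median membrane intensity. For each clone, calculate R = treated/buffer-only, then divide R for 7-239 by R for 7D2. An index reproducibly above one, with 7D2 nearly steady, indicates better access to a similar amount of receptor. Liposome binding should also rise and be prevented by blocking. Do not divide it by 7-239 intensity, which would cancel part of the effect. If both clones rise substantially, check abundance by surface biotinylation and immunoblotting.

The index is uncalibrated, and the clones' behavior is known from limited flow cytometry in one overexpressing line. Measure the shift in these cells, which may show none if they have little masking.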